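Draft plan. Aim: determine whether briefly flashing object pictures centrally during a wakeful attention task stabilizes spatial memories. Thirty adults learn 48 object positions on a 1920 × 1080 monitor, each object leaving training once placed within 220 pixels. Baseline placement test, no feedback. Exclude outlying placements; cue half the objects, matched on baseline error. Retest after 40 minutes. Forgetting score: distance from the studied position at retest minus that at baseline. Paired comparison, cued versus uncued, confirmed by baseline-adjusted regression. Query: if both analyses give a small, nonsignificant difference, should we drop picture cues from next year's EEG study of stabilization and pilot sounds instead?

Whether a null justifies dropping pictures depends on whether stabilization would reach your score. Matching on baseline error should balance regression to the mean, and excluding outliers before assigning cues shouldn't favour either condition. Thirty people with up to 24 objects per condition is reasonable for a moderate within-person effect.

What do participants actually carry into the cueing period? Training stops once they land within 220 pixels, so a remembered position can sit well away from the studied one. They then retrieve that position without feedback, which may reinforce it. A central picture supplies no corrective location, so anything it stabilizes is likely to be their own version, error included.

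Your score then reduces each placement to a distance from the studied position and discards direction. Suppose an object is placed 100 pixels left of its target at baseline. Returning it to exactly that spot scores zero forgetting, but so does placing it 100 pixels to the right, after a drift of 200. Some drifting memories will even land closer and count as improved. Random drift does increase average error, but by much less than the distance moved when the initial error is sizeable. Cues could therefore hold memories appreciably steadier while barely changing your score. The adjusted regression uses the same distances, so its agreement would offer little reassurance.

I'm confident of that blind spot, though I can't tell whether the pictures will work. I would not drop them on those two null results. Keep the raw coordinates and prespecify the distance between each object's baseline and retest placements as the stabilization measure, comparing cued with uncued. Switch to piloting sounds if that comparison also shows no benefit, with a confidence interval narrow enough to exclude an effect worth taking into EEG.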